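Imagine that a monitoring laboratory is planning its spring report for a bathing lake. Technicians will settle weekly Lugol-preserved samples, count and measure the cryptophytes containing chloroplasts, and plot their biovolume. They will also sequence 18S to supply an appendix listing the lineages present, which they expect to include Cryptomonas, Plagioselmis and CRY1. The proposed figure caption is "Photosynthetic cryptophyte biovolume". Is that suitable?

Most people would multiply cell concentration by mean cell volume and accept the caption, and here they would be right.

**1. When would such a caption need more support?**

It would need checking if the curve came from 18S reads with only CRY1 and Goniomonas taken out. Cryptophyte reads from a reservoir in spring can be assigned largely to photosynthetic genera at times when few cryptophytes have plastids. Such a read curve earns the word "photosynthetic" only by agreeing with counts of plastid-bearing cells.

**2. Which feature of this plan settles the matter?**

A technician sees a chloroplast in every cell that enters the total. Cells without one add nothing to the curve, however numerous they are. The sequences feed only the appendix, so finding CRY1 there would alter no point on the graph.

**3. How should the laboratory produce the figure?**

It should calculate biovolume for each size class, sum the classes for each week, and plot the totals. It should then print the figure under the proposed caption, with the lineage list in the appendix.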